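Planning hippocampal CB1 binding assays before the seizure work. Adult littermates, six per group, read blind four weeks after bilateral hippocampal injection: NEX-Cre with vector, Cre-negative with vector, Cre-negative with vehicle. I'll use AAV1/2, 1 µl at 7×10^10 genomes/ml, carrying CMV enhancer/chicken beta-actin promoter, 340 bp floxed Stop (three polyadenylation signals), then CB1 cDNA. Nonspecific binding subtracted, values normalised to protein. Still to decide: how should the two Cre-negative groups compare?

The comparison turns on whether the Stop cassette holds in a vector. Such cassettes were established largely in chromosomal transgenes at low copy number, whereas AAV delivers multiple episomes, here with a strong promoter. A little read-through, or a few genomes that lost the Stop during production, could give some CB1 without Cre.

To matter, though, that leak must register above native hippocampal CB1, which is exceptionally abundant. Three polyadenylation signals in series should stop most transcripts despite the short length, and your dose, 7×10^7 genomes per side, is modest. As a rough illustration, if full activation added one to two times the native binding, a 1% leak would add 1–2%, while six mice per group will probably resolve only differences of about 20%. Injection injury could also alter binding per milligram of protein, but both groups are injected, and this dose should cause little additional inflammation at four weeks.

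I would expect the two Cre-negative groups to be indistinguishable, both showing substantial endogenous binding, with the increase confined to NEX-Cre mice given vector. Keep the design as it is. A match would show that the unrecombined vector adds no appreciable receptor, although it would not exclude trace expression.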